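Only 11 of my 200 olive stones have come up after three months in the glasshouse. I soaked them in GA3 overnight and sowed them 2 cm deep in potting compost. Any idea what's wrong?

My best bet is the stone itself. The woody shell holds the seed back physically, and an overnight soak gets little GA3 through it. Intact olive stones often come up slowly and unevenly over many months, so 11 at this stage doesn't mean the rest are dead. Your sowing depth is fine.

Temperature is the next suspect. Olive seed germinates best after several weeks at around 10 to 15 °C, and a glasshouse that is regularly above 25 °C can keep it dormant. After that comes poor seed: some cultivars produce many empty stones, old seed loses vigour, and stones from cured table olives won't grow. Constantly wet compost can also rot them.

To tell these apart, dig up 20 and crack them in a vice. Firm, white kernels mean dormancy, so the batch is worth saving. Empty stones or shrivelled kernels point to the seed source, while soft, brown ones suggest rot and a need for sharper drainage.

If they're sound, recover the rest and remove the shells, tightening the vice slowly until each just splits. Give the kernels five to ten minutes in one part household bleach to nine parts water, rinse well, and bag them in barely damp perlite at about 13 °C. Check weekly and pot them as roots appear, usually over one to three months, 1 cm deep in a gritty mix at around 20 °C. GA3 is optional, but you could try 500 ppm overnight on half now that it can reach the seed. If that's too much work, leave the pots just moist somewhere cool and frost free through winter, protected from mice, and more should follow.

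If you have to start again, collect fruit as it turns from green to purple, clean off all the flesh and crack the stones from the outset. Seedlings won't come true to type, so for a particular variety take semi-ripe cuttings in summer instead.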